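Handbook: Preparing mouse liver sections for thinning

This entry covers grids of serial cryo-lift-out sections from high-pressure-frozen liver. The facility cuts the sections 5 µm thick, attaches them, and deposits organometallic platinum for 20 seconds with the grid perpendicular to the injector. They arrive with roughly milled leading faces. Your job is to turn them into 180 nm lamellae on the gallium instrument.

Polish the faces and then coat them, as usual. That order leaves thickness streaks when section tops are bare, probably because the beam carries their roughness into the face. These tops were coated after cutting, so they need nothing extra.

1. Polish at 30 kV and 1 nA, since rough faces coat unevenly.
2. Confirm that the faces are smooth, because results vary between labs.
3. Coat for about 60 seconds at the milling angle to protect the edge the beam enters next.
4. Thin normally, since that edge is now shielded.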